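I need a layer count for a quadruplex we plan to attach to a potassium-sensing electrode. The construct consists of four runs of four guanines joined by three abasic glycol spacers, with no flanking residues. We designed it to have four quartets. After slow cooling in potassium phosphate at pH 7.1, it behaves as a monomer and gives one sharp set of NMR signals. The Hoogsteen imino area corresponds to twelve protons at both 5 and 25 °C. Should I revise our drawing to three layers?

Yes, take three as your working model and confirm it by ordinary assignment.

Twelve protons where sixteen were expected would be suspicious if a pair of loop cytosines could sit on an end quartet. Such a pair can gain and lose a proton at a rate that blurs away the four iminos beneath it, even in the cold, and acidic spectra are then needed. Your linkers carry no bases, and guanine is the only base in the molecule. That cap cannot form, so there is no reason to run a pH series for it.

Keep your present buffer. With total imino area A and average resolved one-proton area a, the layer count is A/(4a), which for you is 12/4, or three. Check as usual that water suppression has not distorted the integrals. Then collect a NOESY in water and follow the H1–H8 connections around each quartet, labeling individual guanines with nitrogen-15 wherever signals overlap. Three closed rings, with the remaining guanines assigned to linker regions or ends, justify the new drawing. A tract need not put all its guanines into the core.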